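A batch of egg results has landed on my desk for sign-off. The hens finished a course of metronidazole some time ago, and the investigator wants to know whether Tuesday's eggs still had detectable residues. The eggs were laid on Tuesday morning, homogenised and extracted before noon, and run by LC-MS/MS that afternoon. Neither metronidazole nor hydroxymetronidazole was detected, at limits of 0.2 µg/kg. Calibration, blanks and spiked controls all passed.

Before accepting a negative, I ask whether the residue could have disappeared between laying and extraction. That matters when eggs sit for weeks at 4 °C, because much of both compounds can be lost and a weak positive can become undetectable while fresh controls still pass. These eggs were laid and extracted in the same morning, so there was no meaningful storage period. I can read the results in the ordinary way.

That leaves my normal review. I'll confirm that the internal standards responded properly in every sample, inspect the chromatograms at both expected retention times, and match the sample identifiers to the collection sheet. The batch controls have already passed, so I see no reason for repeat collection or a more sensitive preparation.

If those checks are in order, I'll sign the report as "metronidazole and hydroxymetronidazole not detected, detection limit 0.2 µg/kg each, analysed on the day of laying". I'll tell the investigator that the eggs sampled on Tuesday had no residues detectable by this method.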